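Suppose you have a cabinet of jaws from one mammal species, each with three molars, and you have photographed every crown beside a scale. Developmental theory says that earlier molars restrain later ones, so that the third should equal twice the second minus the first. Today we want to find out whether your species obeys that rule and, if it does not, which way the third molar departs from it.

You will be tempted to choose one definition of size and get on with it. But widths and lengths can follow different trends along the row, so the very same tooth can be too long for the prediction and have too little area. Neither measure is the established choice for testing this rule, the inhibitory cascade. Carry both all the way through.

First, take replicate readings of maximum mesiodistal length and buccolingual width, and multiply them for area. For irregular crowns, add outline area while keeping length. Whether outlines resolve disagreement is untested.

Second, set up two analyses on identical specimens. Compare sexes and localities before pooling. A ratio with a coefficient of variation above about 15% hints at a mixed sample, unless third molars are sometimes absent.

Third, calculate D = (M3 − 2M2 + M1)/M1 for each individual under each measure, and bootstrap 95% intervals for the two means. Positive means larger than predicted.

Fourth, fit M3/M1 against M2/M1 by reduced major axis, expecting slope 2 and intercept −1. Points can cluster near that line without varying along it, so also test these equalities, allowing for measurement error:

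Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)

Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)

Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

These tests require at least 40–50 complete rows. Four or five loose teeth per position can approximate mean ratios, but composite rows usually inflate variance.

Finally, and most importantly, put your two intervals for D together. Say simply "larger" or "smaller" only if both clear zero on the same side. Otherwise, state each finding with its measure, and study width ratios before offering a developmental explanation. Both the reversal and the loose-tooth guideline rest on one species, so let your own jaws show whether the measures disagree, and in which direction.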